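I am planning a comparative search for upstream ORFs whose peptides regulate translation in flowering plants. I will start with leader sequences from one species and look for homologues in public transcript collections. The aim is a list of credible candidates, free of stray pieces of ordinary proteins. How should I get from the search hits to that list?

Judge candidates by how often they are fused to the main ORF. Merely finding fusions in distant species is insufficient grounds for rejection, because at least one authentic regulatory family looks fused in roughly a quarter of its records.

Query green-plant RefSeq transcripts by tBLASTx (E up to 2000), retaining those whose largest ORF matches your main ORF in frame (E below 0.1). Call hits inside that ORF fused, regardless of frame. With ten or more transcripts, divide fused hits by all hits and put aside anything at or above 0.3. This preserves known regulators, though it isn't proven better than other screens.

Then demand peptide conservation in at least three orders. Using one sequence per flowering-plant order, median pairwise Ka/Ks should be under 0.5 and significantly under a simulated null (q < 0.05).

Finally, review protein records and splice variants, as apparent fragments can slip through. List the conserved survivors, including those fused in only a few species, and regard widely fused or barely passing ones as unresolved.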